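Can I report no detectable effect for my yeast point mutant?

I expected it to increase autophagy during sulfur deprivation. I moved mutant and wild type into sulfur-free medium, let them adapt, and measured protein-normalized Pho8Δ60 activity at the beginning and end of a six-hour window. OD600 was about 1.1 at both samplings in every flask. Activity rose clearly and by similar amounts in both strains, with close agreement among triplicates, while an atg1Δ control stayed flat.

Yes, for the condition you tested.

The time to distrust a match with wild type is when cells are multiplying quickly, as in log-phase YPD. New biomass then dilutes the activated phosphatase so fast that a real difference may barely clear background. In that case, you would hold the cells in 200 mM hydroxyurea for four to eight hours before accepting a negative.

Your OD was the same at both ends of the window, so there was essentially no growth to dilute anything. The enzyme was already free to accumulate, and hydroxyurea would only add stress.

Go ahead with the usual analysis. Subtract each flask's first reading from its last, compare those increases between strains, and give the difference with a confidence interval so readers can see how large an effect remains possible. Include the atg1Δ data to show that the rise depends on autophagy. You can then write that the mutation caused no detectable increase during this period of sulfur deprivation. Its behavior in fed cells is a separate question.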